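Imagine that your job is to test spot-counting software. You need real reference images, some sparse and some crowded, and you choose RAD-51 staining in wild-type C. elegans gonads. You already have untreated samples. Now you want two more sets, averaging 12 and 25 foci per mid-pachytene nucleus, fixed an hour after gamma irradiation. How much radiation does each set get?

Start with 10 and 30 Gy, because those doses typically give those counts. If you reasoned from two breaks per Gy, both sets would be too sparse. Each Gy buys you about 0.7 foci, around a third as many. For targets in between, subtract five and divide by 0.7.

Findings differ across labs, so hand-count a trial series from zero to 45 Gy and adjust accordingly. And if you're tempted by an extra-crowded set, remember that from 60 Gy upward you also shift the pattern along the chromosomes.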